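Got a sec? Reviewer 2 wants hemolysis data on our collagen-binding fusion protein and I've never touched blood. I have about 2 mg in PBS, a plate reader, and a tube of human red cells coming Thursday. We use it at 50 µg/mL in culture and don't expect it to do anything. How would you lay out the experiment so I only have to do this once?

I'd run one plate in triplicate, up to ten times your working concentration, using about 0.8 mg. Handle the blood at BSL-2, get biosafety sign-off before Thursday, and refrigerate it without freezing.

1. Wash 1 mL of cells in 10 mL PBS three times (500 × g, 5 minutes), or until the supernatant is clear. Resuspend 200 µL of pellet to 10 mL for a 2% suspension.
2. Make twofold protein dilutions from 1,000 to about 31 µg/mL, giving 500 to 16 final. If your stock is weaker, start with it undiluted.
3. Put 100 µL per well in a V-bottom plate. Include PBS, 2% Triton X-100 for complete lysis, and BSA in PBS matching each dose by molarity (also by mass if the sizes differ greatly).
4. Add 100 µL of gently mixed cells. Also prepare a cell-free well of top-dose protein to check for interference.
5. Seal, incubate for an hour at 37°C, and spin at 800 × g for 5 minutes. Microtubes work if you can't spin plates.
6. Transfer 100 µL of supernatant to a flat-bottom plate, pop any bubbles, and read at 540 nm.
7. Calculate percent hemolysis as 100 × (sample − BSA)/(Triton − BSA), and report PBS separately. Washed cells can lyse in plain PBS while protein protects them, so a PBS zero can hide weak activity. Below 2% is conventionally nonhemolytic.

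Run just the controls first, checking that the BSA wells stay near a time-zero supernatant and Triton reads within range. Photograph the spun plate for the supplement. You'll have enough protein for two runs, ideally with different donors.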